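A screen that asks candidates to do more than the real job will reject some that could do it. In gene editing, two guide RNAs can disable a gene by each directing a cut in one DNA strand. Testing them individually for double-strand cutting eliminates useful ones, possibly because this requires a second cutting domain or denies them a strong partner's help.

In audiology, a cochlear-implant user's brain may follow shallow ripples in stimulation without producing a distinct response when they begin. The reason is unknown, but insisting on that response understates sensitivity. The cases share a logic, whatever their mechanisms.

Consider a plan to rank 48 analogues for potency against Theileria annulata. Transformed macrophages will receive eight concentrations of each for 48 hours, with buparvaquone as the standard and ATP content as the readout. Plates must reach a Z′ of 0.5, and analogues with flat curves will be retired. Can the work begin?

The assay adds a task to the job, and so risks the same losses. Reducing the parasite corresponds to nicking a strand or following the ripple, while suppressing the macrophage is the surplus demand. A potent analogue that spares its host would rank last, however good the Z′.

This is a real possibility, because a compound can lower Theileria load roughly as far as buparvaquone does and leave days of host growth untouched. Change the readout before starting. Stain with DAPI and for the parasite nuclear marker H3K18me1, include vehicle and 50 ng/mL buparvaquone, and score at least 50 cells per condition in three experiments. Fit the curves to 1 − (treated/vehicle parasite nuclei per cell), record host counts separately, and retire an analogue as inactive only when its parasite curve is flat.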